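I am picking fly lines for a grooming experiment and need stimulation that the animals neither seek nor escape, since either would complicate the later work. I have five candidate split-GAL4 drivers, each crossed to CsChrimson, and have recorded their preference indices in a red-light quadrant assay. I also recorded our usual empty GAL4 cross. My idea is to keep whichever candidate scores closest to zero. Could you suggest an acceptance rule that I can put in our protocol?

Base the rule on closeness to an empty split-GAL4 control. Such flies, carrying the effector, can prefer red quadrants even when an ordinary empty GAL4 cross has no preference. If yours do, choosing the score nearest zero could select a driver just aversive enough to cancel that attraction, while rejecting a neutral one. How widely this occurs is uncertain, so establish it on your rig.

1. Obtain the stock with both empty hemidrivers, ideally in your candidates' landing sites, and mate it to the CChrimson stock you already use.
2. Decide what shift the grooming work can tolerate, for example 0.15 index units either way.
3. Retest candidates and controls in shuffled order, with shared rearing conditions, retinal dose and light intensity.
4. Calculate each candidate's mean minus the control mean. Build a Welch confidence interval from the independent groups, adjusted for five comparisons.
5. Accept a driver only when that entire interval lies within your tolerance. A nonsignificant difference is insufficient.

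Include a driver known to work, so that failed stimulation cannot pass as neutrality, but take your baseline from the empty split cross alone.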